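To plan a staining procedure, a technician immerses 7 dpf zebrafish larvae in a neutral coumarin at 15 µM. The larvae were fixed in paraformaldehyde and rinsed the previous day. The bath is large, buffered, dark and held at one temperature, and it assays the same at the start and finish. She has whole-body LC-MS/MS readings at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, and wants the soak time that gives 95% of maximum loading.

**1. Is an ordinary rise to a plateau a reasonable model here?**

Yes, it is. The model can fail in living larvae of this age, whose livers and kidneys work and whose uptake and elimination rates may shift during exposure. Valproate, for example, can fall to about a third of its 1 h level overnight, although findings differ among laboratories and anyone dosing live fish should check with a time course. These larvae, however, were fixed. They cannot metabolize the compound, actively excrete it or become sick. With a stable bath, loading is passive diffusion and partitioning, so she can use the usual model.

**2. How does she obtain the curve?**

First, she confirms that the readings lie within her larval-matrix calibration and that a dip-and-wash control shows little carryover. Next, she calculates tissue content in ng/g as extract concentration in ng/mL × extract volume in mL / pooled mass in g. Dividing by molecular weight gives µM, assuming a density of 1 g/mL. She then fits all replicates by nonlinear least squares to

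C(t) = Css × (1 − exp(−kt)).

Both Css and k should be free to vary, because partitioning into tissue can put the plateau above or below the bath concentration. Finally, as with any fit, she inspects the residuals and confirms that the late readings level off.

**3. What soak time should she choose?**

Setting C(t)/Css to 0.95 gives exp(−kt) = 0.05, so t = ln(20)/k, or about 3/k. If her fitted k were 0.75 per hour, she would need about 4 h. She can put the confidence limits of k through the same formula and choose the longer time for a margin. An overnight soak should give essentially the same loading, so she may use one if it suits her schedule.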